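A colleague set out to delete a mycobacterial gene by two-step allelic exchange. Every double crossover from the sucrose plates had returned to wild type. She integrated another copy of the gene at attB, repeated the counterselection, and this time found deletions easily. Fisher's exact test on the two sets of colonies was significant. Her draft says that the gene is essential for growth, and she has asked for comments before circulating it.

The claim needs one more experiment. To appear on her plates, a mutant had to arise, compete with wild-type siblings and survive sucrose. An extra copy could help with any of these while being unnecessary for ordinary growth, so her statistic shows only that recovery differs. Viable mutants can be missed this way, though nobody knows how often.

She should take a confirmed deletion strain and try to displace its attB copy with an empty vector that uses the same site and another resistance marker. An equal amount of that vector carrying the gene serves as a parallel control. She should select only for the new marker, wait for slow growers, and screen for loss of the old marker. PCR and Southern blotting must show that candidate nulls have no intact copy.

Similar numbers of verified swaps per microgram would make the gene dispensable under those conditions and give her the mutant. Swaps with the control alone would support essentiality, while failure of both would settle nothing. For now, she should report her counts and say that deletion was recovered only with a second copy present.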